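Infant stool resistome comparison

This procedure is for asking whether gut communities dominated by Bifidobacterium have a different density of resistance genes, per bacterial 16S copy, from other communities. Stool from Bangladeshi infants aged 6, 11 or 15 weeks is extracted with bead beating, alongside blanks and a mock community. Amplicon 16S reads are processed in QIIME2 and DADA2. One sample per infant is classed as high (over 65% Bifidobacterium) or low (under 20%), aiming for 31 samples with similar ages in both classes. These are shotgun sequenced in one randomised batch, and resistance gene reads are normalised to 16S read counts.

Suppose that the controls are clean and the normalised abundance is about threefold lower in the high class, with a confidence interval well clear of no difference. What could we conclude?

Because sequencing gives proportions, your high class could contain fewer other bacteria rather than more Bifidobacterium. That would matter for a claim about resistance genes per gram of stool. Your question, however, concerns dominance and genes per 16S copy, both of which are relative measures. Even a tenfold difference in total bacterial load would leave that comparison intact.

The denominator also deserves a look, since 16S copy number varies between taxa. To create your result from equal gene numbers per cell, the high class would need about three times as many 16S copies per genome. Bifidobacteria typically have roughly two to five, compared with seven in E. coli, a likely major member of the low class. This would tend to make the per-cell difference larger than the one you measured.

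Resistance databases also cover enterobacteria better than bifidobacteria, so some genes could be missed in the high class. Erasing the gap would require unrecognised genes there to amount to at least twice the detected signal. That seems unlikely for established resistance families, and the common bifidobacterial genes, such as tet(W) and erm(X), are catalogued.

You could conclude that, in these infants at similar ages, Bifidobacterium-dominated communities have about one third the density of known resistance genes per 16S copy found in communities with little Bifidobacterium. The likeliest explanation is a smaller share of gene-rich taxa such as Enterobacteriaceae. This answers your question as an association, without establishing absolute gene load or that Bifidobacterium causes the reduction.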